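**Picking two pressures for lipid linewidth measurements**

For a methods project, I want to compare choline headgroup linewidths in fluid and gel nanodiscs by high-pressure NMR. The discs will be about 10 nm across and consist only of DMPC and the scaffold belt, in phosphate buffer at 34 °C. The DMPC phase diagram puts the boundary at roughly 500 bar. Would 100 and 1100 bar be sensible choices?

Those are sensible choices. The diagram can mislead when a protein is embedded in the bilayer, since that can delay gelation and leave the discs fluid at a pressure where you expected gel. Yours hold only lipid inside the belt, and empty 10 nm DMPC discs follow the pure-lipid diagram at your temperature. You can therefore read the boundary straight from it, and you have left a good margin on each side. Take your fluid linewidths at 100 bar and your mostly gel linewidths at 1100 bar.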